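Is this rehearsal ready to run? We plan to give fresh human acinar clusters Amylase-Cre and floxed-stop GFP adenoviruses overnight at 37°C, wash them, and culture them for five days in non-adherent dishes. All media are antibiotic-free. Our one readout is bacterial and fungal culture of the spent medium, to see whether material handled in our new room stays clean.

**Best answer:** People usually worry that antibiotics will hide contamination, but you aren't using any.

What caught my eye was the warm night. Material that goes on changing during an incubation ends up with less of its original form, and anything that depends on that form reads low. Human acinar cells quickly turn duct-like at 37°C, so the Amylase promoter fades while the vectors are still arriving, and fewer cells get labelled. That is why people tracing these cells transduce overnight at 4°C before washing and rewarming.

For that to mislead you, though, your answer would have to depend on acinar identity or GFP. Yours depends on whether microbes grow from the medium. Your cells may well drift and label poorly, but a contaminant will grow whether or not they ever made Cre. Run it as written, at 37°C, and send off the medium on day five.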